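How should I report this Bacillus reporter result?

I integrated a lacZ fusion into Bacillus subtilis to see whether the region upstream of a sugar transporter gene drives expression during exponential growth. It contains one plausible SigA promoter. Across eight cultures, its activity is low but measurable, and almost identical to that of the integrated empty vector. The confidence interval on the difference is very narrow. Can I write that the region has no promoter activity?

Not yet. Write "indistinguishable from empty vector; weak activity unresolved." Inserting DNA can lower the background, so a working promoter may merely restore the empty-vector reading. Your narrow interval cannot exclude that.

SigA is the Bacillus counterpart of sigma-70, so change the conserved −11 adenine of your −10 element to thymine, leaving everything else identical. Assay all three strains together and subtract the mutant mean from the intact mean. A reproducible fall on mutation shows activity, even if the intact fusion equals empty vector. Otherwise, report none detected from that element under your conditions.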